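A genome biologist naturally assumes that where an antibody captures more DNA, more of its target protein was bound. Yet some sites yield extra DNA before any capture, probably because they fragment easily. A peak means binding only if it exceeds what the starting material supplies.

Likewise, the halo around a bacterial colony on oil-misted agar reflects how far its surfactant travels as well as its activity. A potent strain can rank low, probably because its product dissolves poorly. Both scores respond to a second quantity that differs between the things compared.

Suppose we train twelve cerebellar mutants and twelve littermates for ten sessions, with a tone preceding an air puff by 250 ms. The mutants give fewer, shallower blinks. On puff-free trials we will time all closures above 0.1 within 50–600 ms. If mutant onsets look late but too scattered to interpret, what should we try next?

Latency also has a second contributor, the strength of responding, because the scarcer real events are, the more accidental detections weigh. Like easily recovered DNA or a mobile surfactant, weak learning moves the score by itself. Small random lid movements pass 0.1, form more of the mutants' detections, and draw both onset and peak toward mid-window, imitating a timing deficit.

A finer onset estimator would merely time those movements more precisely. Nor is a second assay needed, since each trace already records amplitude. Plot amplitude against latency and confirm that the groups overlap in size. Then fit onset and peak separately:

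`latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Show the unadjusted estimate too, and claim a timing deficit only if it persists among large blinks of similar size.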